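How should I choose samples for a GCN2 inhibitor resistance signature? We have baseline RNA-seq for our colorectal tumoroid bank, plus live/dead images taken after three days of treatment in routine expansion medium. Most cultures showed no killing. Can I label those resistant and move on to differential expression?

Tumoroid death readouts depend on the medium: the common additive Y-27632 can abolish the core killing that GCN2 inhibition otherwise produces within three days. If yours contained it, your labels may be wrong. Evidence is sparse and varies across labs, so first rerun drug and vehicle, each with and without it. Compact spheres need no starvation, but record TP53 status, since killing apparently requires working p53. For persistent negatives, verify blockade of starvation-induced ATF4. Keep glutamine restriction exploratory, as labs disagree over whether inhibition then kills or protects.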